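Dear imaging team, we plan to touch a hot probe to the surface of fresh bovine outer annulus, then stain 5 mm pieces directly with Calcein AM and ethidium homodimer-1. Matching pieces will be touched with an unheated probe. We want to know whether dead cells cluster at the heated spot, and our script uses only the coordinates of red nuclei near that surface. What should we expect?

Pressure from the probe might kill cells too, but your unheated pieces account for that.

We also considered that you are staining dense material, where targets can stay dark because dye doesn't get to them. In outer annulus, calcein can miss most living cells, probably for that reason, while ethidium still labels dead ones. Anyone calculating percent viability would get a drastic underestimate, and would need collagenase pretreatment and fresh live controls.

Your analysis never uses a green cell, however, and losing green moves no red nucleus. If the heat is lethal, expect a red cluster at the contact point, beyond any in the unheated pieces. The surroundings may show little green, which won't affect your answer. Stain directly as planned and bring the pieces straight over.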